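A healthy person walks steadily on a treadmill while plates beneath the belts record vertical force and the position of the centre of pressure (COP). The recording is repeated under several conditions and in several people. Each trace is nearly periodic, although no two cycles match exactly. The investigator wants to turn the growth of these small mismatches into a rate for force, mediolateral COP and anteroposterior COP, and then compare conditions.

A specialist would notice that the three traces share a rhythm but need not share a divergence time. Force reflects loading, whereas COP also reflects where the walker is on the belt.

To see why this matters, construct the curve. Take equally many unfiltered strides from each trial, for example 150, and spline them onto 200 samples per stride. Represent signal x by the states [x(t), x(t + τ), …, x(t + (m − 1)τ)]. Its own first mutual information minimum gives τ, and false nearest neighbours gives m, often five. Pair every state with its closest counterpart from another cycle, and define y(t) as the mean of ln(distance) after t strides.

Partners start unusually close and end up about as far apart as unrelated cycles. Hence y rises and saturates. The period says when the pattern recurs, but not how long partners stay alike. Visual estimates, so far from a narrow evidence base, place the bend at 0.5–0.75 stride for force and 1.5–2 strides for mediolateral COP. Anteroposterior COP recurs each step and still bends last, with positional drift an untested explanation. Equal time windows thus cover unequal shares of the rise.

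To cover equal shares, plot each curve to saturation and write its height as R = max(y) − y(0). Multiplying the signal by a positive unit conversion c adds ln c everywhere, leaving R unchanged. The first crossings of y(0) + 0.1R and y(0) + 0.9R are therefore independent of units. The least-squares slope between them is the exponent per stride.

This argument assumes that the fast rise supplies most of R. Overlay the fits to check, and reject the rule where slow growth dominates. It establishes consistency without proving greater reliability, so perturb the thresholds and curve length. When comparing conditions, test walking speed as a covariate. When comparing publications, also calculate their step or stride fits.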